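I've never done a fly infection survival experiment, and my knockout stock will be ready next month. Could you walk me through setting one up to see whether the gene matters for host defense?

Compare the knockout with a genetically matched control after septic pricking, at a dose that kills about 30–50% of controls. Background strongly affects survival, so use the parental or a backcrossed line, and spend this month practicing and finding the dose on it.

Providencia rettgeri and Enterococcus faecalis are a good starting pair, covering Imd and Toll defenses respectively. Both usually need BSL-2 approval. Grow them overnight, resuspend in PBS, and try OD600 0.1, 0.5 and 1. Under light CO2, dip a 0.15 mm minutien pin in the suspension and prick the side of the thorax. Practice until at least 95% survive a sterile prick.

Use flies aged three to seven days, of one sex and mating status, from uncrowded cultures. Per genotype, infect 60 and prick 30 with sterile PBS, which reveals whether the knockout simply handles injury poorly. Include Relish mutants as a susceptible control for Providencia and spätzle mutants for Enterococcus. Alternate genotypes, and lay vials on their sides until the flies wake so they don't stick to the food.

Keep 15 to 20 per vial at 25°C, flip every two days, and count deaths twice daily for three days, then daily to day seven. Exclude deaths in the first few hours as injuries. Run three independent batches and fit a Cox model including batch. If you see a difference, confirm it with a rescue or second allele, then measure bacterial load.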